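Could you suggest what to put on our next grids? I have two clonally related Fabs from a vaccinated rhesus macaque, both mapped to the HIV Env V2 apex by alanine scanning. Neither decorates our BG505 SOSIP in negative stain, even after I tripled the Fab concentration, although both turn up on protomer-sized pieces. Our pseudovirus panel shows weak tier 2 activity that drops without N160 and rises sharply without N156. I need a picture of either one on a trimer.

Change the antigen, because that gain without N156 is your clue. The glycan steadies the closed apex, where adjacent protomers probably obstruct your epitope. Removing it should favor an open but assembled trimer and can reveal complexes. The pieces you see need not mean that binding causes breakage.

First, reconstruct those pieces and overlay them on closed and occluded-open Env, looking for clashes unique to the closed form.

Next, express the N156Q SOSIP, preserving N160 and all other stabilization. Check PGT145 binding before choosing a column. In BG505, N156D badly impairs that binding and increases non-native particles, and N156Q cannot be assumed safe. If binding is poor, use 2G12 after confirming recognition. Finish with size exclusion and make sure EM shows whole trimers.

Only then combine 10 µg trimer and 36 µg Fab in 100 µL overnight at 22°C. Dilute, crosslink for five minutes with 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Run the parent with Fab and the mutant alone alongside, and check that the Fab angle matches your protomer map.

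Precedent is sparse, so keep stabilized CH505 N156Q in reserve.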